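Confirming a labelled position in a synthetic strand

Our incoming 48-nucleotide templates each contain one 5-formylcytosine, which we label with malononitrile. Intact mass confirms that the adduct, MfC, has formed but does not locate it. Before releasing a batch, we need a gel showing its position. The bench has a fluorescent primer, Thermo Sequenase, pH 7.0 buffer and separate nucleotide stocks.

1. Use final concentrations of **37.5 µM dATP and 150 µM dGTP**, with 75 µM each of dCTP and dTTP. MfC reads as T in conversion assays, which suggests adding dATP. Here, however, both A and G are inserted, and A causes pausing that clutters every lane.
2. Prepare six 10 µL reactions, each with 3 pmol primer, 4 pmol template and 2 U enzyme. Leave one without terminator to reveal background stops.
3. Give four tubes one terminator each to build the ladder: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP.
4. Give the last 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis. It recognises MfC at pH 7.0, whereas ddGTP termination alone would suggest C. Reduce it if template T positions give bands.
5. Incubate for two hours at 60 °C, because insertion at MfC is slow.
6. Accept only a strong dideaza band above background, since some pausing may remain.

This qualitative recipe rests on a few short synthetic templates, so inspect the terminator-free lane for every batch.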